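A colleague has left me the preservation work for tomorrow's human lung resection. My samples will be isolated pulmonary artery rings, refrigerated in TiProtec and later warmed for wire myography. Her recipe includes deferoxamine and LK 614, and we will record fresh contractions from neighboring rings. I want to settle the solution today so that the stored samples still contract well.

A hasty decision based on the words "human lung" could strip useful protection from these samples. Omitting iron chelators makes sense for lung slices refrigerated for three to four weeks and rewarmed in their storage solution, where metabolism can suffer despite reassuring viability stains. My samples are isolated arteries, however, and chelators are known to protect blood vessels against cold injury. I will therefore follow her recipe with both additives and assess recovery in the normal way, comparing contractions after warming with those of fresh rings from the same donor.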